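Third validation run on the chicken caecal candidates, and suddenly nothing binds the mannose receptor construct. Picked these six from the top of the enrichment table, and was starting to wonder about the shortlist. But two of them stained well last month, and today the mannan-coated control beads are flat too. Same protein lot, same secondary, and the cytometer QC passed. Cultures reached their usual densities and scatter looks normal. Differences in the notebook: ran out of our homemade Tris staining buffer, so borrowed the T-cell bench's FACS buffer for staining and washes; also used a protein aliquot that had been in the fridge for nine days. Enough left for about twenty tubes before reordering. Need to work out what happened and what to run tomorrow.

My best bet is the borrowed FACS buffer. The mannose receptor needs calcium to bind mannan, and T-cell buffer is usually calcium-free PBS, often with EDTA. Flat beads mean the assay failed, so this run says nothing against the shortlist. The nine-day-old aliquot is a distant second suspect.

I'll check their recipe and make fresh buffer: 20 mM Tris at pH 7.4, 150 mM NaCl, 5 mM calcium chloride and 1% BSA, for staining, washes and final resuspension. Adding calcium to theirs risks a phosphate precipitate.

Tomorrow I'll start with beads only, testing the fridge aliquot and a freshly thawed one in each buffer, plus a secondary-only control. That costs four tubes of protein. If both work only in Tris, it was the buffer. If only the fresh aliquot works, in both buffers, it was storage. If only fresh protein in Tris works, it was both.

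Once the beads stain, I'll run all six candidates with and without mannan, washing them twice in Tris buffer first and using last month's two binders as references. That makes sixteen tubes, leaving about four.

If everything stays flat, I'll spend a couple of tubes on new beads and a previous binder with fresh secondary before reordering protein.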